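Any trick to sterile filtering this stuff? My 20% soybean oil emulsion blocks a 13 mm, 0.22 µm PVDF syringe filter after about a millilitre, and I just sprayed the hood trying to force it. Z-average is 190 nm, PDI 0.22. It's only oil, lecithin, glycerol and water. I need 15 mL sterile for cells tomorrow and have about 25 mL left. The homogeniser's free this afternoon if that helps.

Use the homogeniser, because your droplets are too big for that filter. With a 190 nm average and a PDI of 0.22, a good share of the oil is in droplets larger than the pores, and a 13 mm disc has very little area to spare.

1. Warm the emulsion to 40 to 50 °C and give it five to eight passes at 1,000 to 1,500 bar, within your machine's rating, cooling between passes to hold that temperature. Check the dead volume first, since you can only afford to lose 10 mL overall.
2. Measure the size every two or three passes. Aim for about 160 nm or less with a PDI below 0.15, and stop if it starts rising.
3. If it plateaus, you are probably short of emulsifier. The usual 1.2% lecithin struggles to get 20% oil this fine, so bring it to 2 to 3% if your experiment allows, dispersing it fully before further passes.
4. Switch to a 25 or 33 mm, 0.22 µm PES filter, wetted with sterile 2.25% glycerol. Test 1 to 2 mL first, and add a 0.45 µm prefilter if resistance builds.
5. Use a Luer lock syringe and gentle pressure, changing filters as soon as flow slows. Forcing can rupture the membrane, so don't count your earlier filtrate as sterile.

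If it still blocks, dilute to 5 or 10% oil with the glycerol solution, provided your dosing allows it. That eases flow but leaves the large droplets, so expect to use several filters. Compare the turbidity of diluted samples before and after as a rough check for oil loss.

Your fallback is autoclaving, which is how commercial emulsions of this composition are sterilised. Adjust to about pH 8 with dilute NaOH, seal in a suitable glass vial, ideally under nitrogen, and run at 121 °C for 15 minutes. Once cool, recheck the size and reject it if you see free oil.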